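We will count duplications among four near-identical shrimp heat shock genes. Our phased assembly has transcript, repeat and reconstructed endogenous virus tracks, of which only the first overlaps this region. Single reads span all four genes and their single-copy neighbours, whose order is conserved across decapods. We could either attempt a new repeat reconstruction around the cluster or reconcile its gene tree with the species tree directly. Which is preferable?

Review: Very similar copies sometimes owe their number to a larger element that contains them. A big integrated DNA virus, for instance, contributes its host-like genes afresh with each insertion, and their intact structure makes them look like host paralogs.

That explanation depends on the genes lying within such an element. Yours sit together in ordinary, conserved host sequence, clear of the mapped viruses, and continuous reads tie them to single-copy neighbours. Conventional counting is appropriate under those conditions, and reconstruction would add nothing. Take the second option, treating the four as host paralogs and reconciling the trees as usual.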